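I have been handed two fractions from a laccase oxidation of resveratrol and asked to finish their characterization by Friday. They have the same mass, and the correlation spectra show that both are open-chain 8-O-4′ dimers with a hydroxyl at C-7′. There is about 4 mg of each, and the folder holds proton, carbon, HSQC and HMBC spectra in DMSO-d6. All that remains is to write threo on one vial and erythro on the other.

Ordinarily I would use the neolignan rule, with J(7′,8′) at 7–9 Hz for threo and 3–4 Hz for erythro, but in DMSO-d6 both isomers of these dimers give a little over 6 Hz. I could easily label both vials threo. ROE correlations would not separate them either.

The carbon spectra must carry the decision. Once I have confirmed that they were recorded under identical conditions, I will locate C-7′ and C-8′ by HSQC and HMBC. The fraction with both signals further downfield, typically by 0.5–1 ppm, is provisionally threo.

That margin is small, so I will dry both samples and rerun them in acetone-d6, where threo should give about 7 Hz and erythro roughly 1 Hz less. I will measure the H-8′ doublet, since the hydroxyl can also split H-7′. The larger coupling should belong to the fraction with the downfield carbons. Otherwise, my labels stay tentative.

My report should claim only relative configuration and say that this criterion rests on agreement with earlier NMR work, without crystallographic proof.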